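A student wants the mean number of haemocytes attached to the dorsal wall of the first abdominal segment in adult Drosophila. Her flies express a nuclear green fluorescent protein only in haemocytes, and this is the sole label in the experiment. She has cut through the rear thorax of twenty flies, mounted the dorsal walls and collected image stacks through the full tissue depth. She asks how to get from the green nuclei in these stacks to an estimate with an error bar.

Each count arises from cells that carry a label and stand out enough from their surroundings to be recognised. The estimate follows from asking what could break that link.

1. Let N be the number of labelled haemocytes within the segment boundaries on one mount. If H of them are concealed by fluorescence acquired during dissection, the count is C = N − H, apart from ordinary scoring errors.

2. Consider when H becomes important. In mosquitoes injected with CM-DiI, flight muscle broken during dissection takes up the dye and outshines cells in the thorax and first abdominal segment. Averaging more animals cannot remove that bias. The remedy there is to count through the dorsal cuticle before making any cut.

3. Check whether that cause is present. The student has also cut flight muscle next to segment 1, but her only label is a protein made by the haemocytes and held in their nuclei. There is no injected dye for torn fibres to incorporate. This source of H is absent, so she can take C as her measure of N and use the dissected mounts.

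4. Obtain one count per fly. She should fix the anatomical boundaries in advance and mark each green nucleus once, following it through adjacent slices to avoid counting it twice.

5. Average the counts. For n flies, the mean is m = ΣC / n, with n = 20 here.

6. Measure the variation among flies. The sample standard deviation is s = √[Σ(C − m)² / (n − 1)].

7. Convert this to uncertainty in the mean. For independent flies, the variance of the mean is estimated by s² / n, so its standard error is s / √n.

8. Form the interval. Provided the counts are not strongly skewed, an approximate 95% confidence interval is m ± 2.09 × s / √20, using the t value for 19 degrees of freedom.

She can report this as the mean number of reporter-positive haemocytes attached in that segment.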